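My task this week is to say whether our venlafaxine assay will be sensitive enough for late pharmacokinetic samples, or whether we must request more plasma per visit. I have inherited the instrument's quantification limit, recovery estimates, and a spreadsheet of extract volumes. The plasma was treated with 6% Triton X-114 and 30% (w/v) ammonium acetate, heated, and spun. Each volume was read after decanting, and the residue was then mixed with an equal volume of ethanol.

My forecast depends on those volumes, and at 30% salt I cannot yet trust them. The surfactant may have been resting on a second aqueous layer that decanting left in place. If so, the spreadsheet records extract plus salt solution, and the ethanol addition was scaled up to match. I could end up requesting extra blood to compensate for avoidable dilution.

I cannot correct this on paper because I have no dependable figure for the lower volume. I will prepare fresh spiked tubes and count the layers. If there are three, I will pour off the first, slowly empty the bottom one with a microsyringe, and re-spin. Then I will measure the surfactant and dilute it.

The old preconcentration factor would be too low by a factor of 1 + Vlower/Vs, where Vlower is the withdrawn volume and Vs is the surfactant volume. I will recheck recovery and matrix effects, since retained salt could also alter the signal. My recommendation will wait until I have run low-level plasma spikes prepared this way.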